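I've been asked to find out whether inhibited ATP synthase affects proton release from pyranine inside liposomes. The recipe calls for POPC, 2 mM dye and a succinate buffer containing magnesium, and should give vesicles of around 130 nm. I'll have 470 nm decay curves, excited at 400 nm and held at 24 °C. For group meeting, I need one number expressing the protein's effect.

The obvious move is to subtract the textbook 9 ns⁻¹ from my fitted rate. But simply being in these liposomes roughly halves the dye's apparent rate, so I'd mostly be reporting encapsulation. Bilayer contact or the solution inside might explain that, and either way I need protein-free liposomes loaded alike. Outside dye would cover up the slowing, so both batches go down a G-25 column after reconstitution. I'll fit the initial decays freely, with the instrument response included. My number will be the proteoliposome rate minus the measured protein-free rate.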